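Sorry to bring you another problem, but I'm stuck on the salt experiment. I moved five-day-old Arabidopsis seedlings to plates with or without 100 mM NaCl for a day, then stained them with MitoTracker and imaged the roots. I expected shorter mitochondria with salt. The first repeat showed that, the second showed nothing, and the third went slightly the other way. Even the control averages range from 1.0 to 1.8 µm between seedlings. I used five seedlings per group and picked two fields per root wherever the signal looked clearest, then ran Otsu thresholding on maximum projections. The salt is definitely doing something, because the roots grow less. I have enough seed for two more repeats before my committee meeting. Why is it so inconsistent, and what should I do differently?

My best bet is that you are comparing different kinds of cells. Mitochondrial length varies with root zone and cell layer, and choosing the clearest fields samples these unpredictably. Salt also shortens the growth zone, so even equal distances from the tip may not match. With controls spanning 1.0 to 1.8 µm, five seedlings could easily give all three outcomes. Choose fields in transmitted light, always in the epidermis at one landmark, such as the first root hair bulges.

The next suspect is the analysis. Maximum projections merge mitochondria at different depths, and Otsu's threshold shifts with background and staining, which salt may alter. Use single planes or short 3D stacks, subtract background, and check the outlines against the raw images.

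Handling could also contribute. Staining in salt-free buffer lets treated roots start recovering, so keep 100 mM NaCl in their stain, wash and mount. Try 100 to 200 nM dye for 15 to 20 minutes, use a coverslip spacer, alternate the groups and image within ten minutes of mounting.

Before using more seed, code your existing images, sort them by zone using cell shape, and hand-measure about 30 mitochondria per root in single planes. If length follows zone, sampling is the problem. If the spread shrinks with hand measurement, it is the analysis. Drift with imaging order points to handling.

Then rehearse on a few spare seedlings and run both repeats identically, with 12 to 15 per group if seed allows, spread over several plates. Take three fields per root, calculate one median per seedling, and include repeat as a block. Show these separately from the first three experiments.

Reduced growth does not guarantee shorter mitochondria, and any fragmentation may have passed by 24 hours. Add a one or two hour treatment if you have seedlings left. If there is still no difference, a well-controlled estimate with a confidence interval is a perfectly good result for your committee.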